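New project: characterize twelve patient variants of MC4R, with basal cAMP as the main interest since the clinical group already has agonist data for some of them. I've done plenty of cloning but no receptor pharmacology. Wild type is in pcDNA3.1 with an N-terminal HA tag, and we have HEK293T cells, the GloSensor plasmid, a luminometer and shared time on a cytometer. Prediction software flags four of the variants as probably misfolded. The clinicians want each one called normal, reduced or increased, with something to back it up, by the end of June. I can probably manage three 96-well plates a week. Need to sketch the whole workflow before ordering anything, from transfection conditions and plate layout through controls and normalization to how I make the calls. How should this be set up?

I'd measure basal cAMP and surface HA across a DNA titration, then compare each variant with wild type at matched surface expression. Sequence all constructs and spend two weeks piloting wild type against empty vector, since the basal window is small.

Seed 20,000 cells per well in white, poly-D-lysine-coated plates. Transfect 50 ng GloSensor (ideally 22F), 5 ng Renilla for normalization, and 1, 3, 10 or 30 ng receptor, topped up to 100 ng with empty vector. After 24 hours, equilibrate for two hours at room temperature in CO2-independent medium with 2% GloSensor reagent. Read basal, then add 1 µM alpha-MSH. Measure Renilla in matched wells, and stain unpermeabilized parallel transfections for cytometry.

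Four variants plus wild type at four doses in triplicate take 60 wells, leaving room for empty vector, 10 µM forskolin and 100 nM AgRP on wild type to confirm constitutive activity. That covers all twelve weekly, so allow four weeks for independent repeats, rotating positions, and two spare.

Subtract empty vector and fix cutoffs beforehand from wild-type variability, perhaps 70 to 130%. Call reduced or increased when the 95% confidence interval excludes wild type and the mean passes the cutoff, normal when the interval fits inside, and otherwise indeterminate. Report activity both per DNA dose and per surface receptor, because a trafficking defect still counts as reduced. Permeabilized staining will show whether the four flagged variants are retained inside.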